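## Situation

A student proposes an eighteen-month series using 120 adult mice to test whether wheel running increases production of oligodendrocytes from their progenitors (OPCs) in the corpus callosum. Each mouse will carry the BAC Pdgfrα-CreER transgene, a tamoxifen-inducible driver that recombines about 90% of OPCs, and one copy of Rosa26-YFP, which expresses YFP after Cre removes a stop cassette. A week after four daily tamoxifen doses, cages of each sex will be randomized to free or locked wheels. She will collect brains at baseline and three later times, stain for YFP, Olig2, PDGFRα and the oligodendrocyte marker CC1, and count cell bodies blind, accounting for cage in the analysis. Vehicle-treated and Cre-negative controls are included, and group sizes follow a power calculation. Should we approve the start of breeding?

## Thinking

Eighteen months and 120 mice is a large commitment, so I want to know whether anything could make the labelled cell counts misrepresent oligodendrocyte production.

I'll start with the driver. If CreER replaced one copy of Pdgfra, reduced receptor dosage could alter the very progenitor behaviour she is measuring. But this is a BAC transgene, so both native copies remain, and any insertion effect is shared by the two groups. Incomplete recombination could matter if the labelled cells were an unusual minority, but at about 90% they are most of the population.

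Could running change the labelling itself? The wheels are assigned a week after the last dose. Some tamoxifen activity may linger, but few OPCs remain to be labelled, which leaves little room for a difference. Both groups receive the same drug exposure, and the vehicle controls will reveal recombination that occurs without it.

Next I wonder whether she could count the wrong cells. I know that PDGFRα is also expressed by perivascular fibroblasts and that CC1 can stain some astrocytes. Requiring YFP, Olig2 and CC1 together deals with both. Cytoplasmic YFP shows compact myelin poorly, which would hurt a study of sheaths, but she is counting cell bodies. Oligodendrocytes made between tamoxifen and wheel access are captured by the baseline brains.

A subtler possibility is that running helps newly differentiated cells survive, without making more OPCs differentiate. Her counts would not cleanly separate these routes. Yet either gives greater net production of oligodendrocytes from OPCs, which answers her question, and three later times should help distinguish a brief acceleration from a lasting gain.

That leaves the comparison itself. Locked wheels control for having an object in the cage. Cagemates will run unequal distances, but she is testing assigned access, randomizing by cage within sex and accounting for cage in the analysis, with blind counts and calculated group sizes.

None of these objections survives, and I am confident the design can answer the question. I would approve the start of breeding as proposed.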